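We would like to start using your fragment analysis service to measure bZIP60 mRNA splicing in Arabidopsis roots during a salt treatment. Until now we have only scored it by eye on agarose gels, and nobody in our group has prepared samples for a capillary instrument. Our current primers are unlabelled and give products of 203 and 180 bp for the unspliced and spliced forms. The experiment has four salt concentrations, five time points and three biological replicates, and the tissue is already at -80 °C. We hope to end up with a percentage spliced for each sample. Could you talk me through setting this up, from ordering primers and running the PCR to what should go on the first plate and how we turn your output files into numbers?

Your existing primers should work well. Reorder the forward with a 5′ 6-FAM label and keep the reverse unlabelled. Extract and DNase-treat the RNA, then reverse transcribe 0.5 to 1 µg per sample.

Use your usual PCR conditions with about 0.2 µM of each primer, but test 24, 27 and 30 cycles and choose the lowest giving reliable peaks. With Taq, finish with 30 minutes at 72 °C to reduce split peaks from incomplete A addition. The run is denaturing, so heteroduplexes seen on agarose won't interfere.

Make the first plate a pilot with untreated roots, your strongest salt treatment, a positive control (2 mM DTT for two hours), and no-RT and water controls. Include genomic DNA replicates on every plate, matched to your samples' unspliced input, because unspliced template alone can give a small spliced-size peak, probably through its hairpins. Try each at 1:10, 1:50 and 1:100. A typical well holds 1 µl of diluted product in 10 µl of formamide with size standard, but confirm with us who adds these. Your 60 samples and controls will then fit on one plate.

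Open the .fsa files in Peak Scanner or GeneMapper and export the areas of the two peaks, about 23 bases apart. Apparent sizes may shift by a few bases. Divide the spliced area by the sum of both for each sample (f) and genomic DNA (b). Percentage spliced is 100 × (f − b) / (1 − b), counting only samples three standard deviations above background. Dilute and rerun anything off scale, because a saturated unspliced peak inflates the percentage. If no template dilution keeps both peaks linear, report background-corrected copies from a spliced RNA standard curve instead.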